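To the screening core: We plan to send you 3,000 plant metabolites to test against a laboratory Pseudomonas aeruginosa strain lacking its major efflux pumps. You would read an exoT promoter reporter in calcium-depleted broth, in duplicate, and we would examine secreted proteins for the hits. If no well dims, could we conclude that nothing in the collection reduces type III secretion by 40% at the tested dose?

Reply: Efflux is the usual objection to an empty Pseudomonas screen, but your strain largely answers that. My concern is that you would infer normal secretion from one of its consequences. A consequence can stay at full strength until its cause is mostly gone. Honeybees, for instance, extend the proboscis equally often to well and poorly learnt odours presented at high concentration, probably because even a weak memory then suffices.

Your promoter could be equally undiscriminating about full and reduced secretion, leading you to dismiss a useful collection. In Yersinia, limited evidence suggests that feedback onto yop promoters needs roughly 70% inhibition, and compounds giving 30–50% can leave expression unchanged. For Pseudomonas this is only a suspicion, but you could claim no more than unchanged reporter activity, even with a looser cutoff.

To settle it, let us titrate known inhibitors, including a partial one, and plot reporter signal against secretion on gels. Unless a 40% loss clearly registers, we should assay an exported effector–β-lactamase fusion in the supernatant for all 3,000 metabolites.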